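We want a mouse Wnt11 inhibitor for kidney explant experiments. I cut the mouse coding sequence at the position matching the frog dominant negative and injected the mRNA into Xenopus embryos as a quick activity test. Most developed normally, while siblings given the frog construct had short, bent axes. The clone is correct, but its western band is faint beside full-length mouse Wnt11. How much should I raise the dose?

Vary the stop position before the dose. A faint band suggests this fragment accumulates poorly, and orthologs can prefer different ends. Losing 12 more residues, conserved cysteine included, helps the human inhibitor yet hurts the frog one. Mouse could go either way.

Make that shorter version and a neighbor or two, adding no tails. Compare them with your original, full-length Wnt11 and the frog reagent by equal dorsal injections into siblings. Favor a strong loading-normalized band, detected through a common epitope, together with frequent loss of pitx2c. Bilateral pitx2c suggests overactivation, and bent axes can mean either. Then confirm inhibition in explants.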